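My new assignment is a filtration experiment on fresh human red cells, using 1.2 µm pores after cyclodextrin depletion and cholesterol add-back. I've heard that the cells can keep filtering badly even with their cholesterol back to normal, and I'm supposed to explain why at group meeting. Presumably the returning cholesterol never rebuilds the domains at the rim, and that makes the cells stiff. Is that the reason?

I can state that content can recover completely while rim domains stay missing and filtration stays poor. That rules out low total cholesterol as the explanation. The missing domains might be responsible, but so might another lasting cyclodextrin effect, such as phospholipid loss, and why they fail to return is unknown.

I'll present both possibilities and propose measuring content and filtration in untreated, depleted and repleted cells, plus a cyclodextrin–cholesterol control that holds content steady. I'll count the add-back as a rescue only if both readings reach untreated levels.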